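Bacteria carrying a hyperactive enzyme for moving DNA can dwindle away over a few passages, even with its gene switched off. The switch probably leaks, and a little of so potent an enzyme is enough to wreck the plasmid or damage essential genes.

Drugs can fall short too. CK-666 is used to stop cells building branched actin, yet plenty remains in serum-containing medium, possibly because serum counteracts it. In each case, something labelled "off" seems to go on working.

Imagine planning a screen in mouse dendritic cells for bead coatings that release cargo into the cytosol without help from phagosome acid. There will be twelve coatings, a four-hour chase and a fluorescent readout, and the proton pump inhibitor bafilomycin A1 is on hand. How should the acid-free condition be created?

Reaching for the inhibitor would mean trusting another "off". Residual acidity would be the counterpart of the stray enzyme or surviving branches, and coatings needing only a mild pH drop would emerge as false hits. Even at 0.5 µM, bafilomycin can leave some acidification and let through cargo that ammonium chloride holds back. Experience is mixed, so pilot this in your cells.

Unlike the bacterial problem, this one gives no outward warning, so measure pH with calibrated sensor beads across the chase. Find the least ammonium chloride that prevents acidification, confirm that it spares the readout, and screen it beside bafilomycin and solvent. Advance coatings that work under both treatments. Success under bafilomycin alone says only that a coating can do without strong acid.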